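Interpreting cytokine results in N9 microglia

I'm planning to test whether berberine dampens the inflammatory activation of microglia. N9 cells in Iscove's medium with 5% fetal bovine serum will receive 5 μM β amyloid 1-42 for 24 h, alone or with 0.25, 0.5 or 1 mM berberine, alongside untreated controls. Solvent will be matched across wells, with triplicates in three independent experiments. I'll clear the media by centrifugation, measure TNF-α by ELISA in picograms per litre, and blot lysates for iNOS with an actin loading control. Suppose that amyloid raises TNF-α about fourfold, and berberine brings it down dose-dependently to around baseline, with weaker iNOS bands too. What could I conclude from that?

The doses are the difficulty. Berberine accumulates in mitochondria and inhibits respiration, and it commonly harms cultured cells at tens of micromolar. At 250–1,000 μM for 24 hours, substantial injury or death is likely.

Fewer or sicker cells would release less TNF-α per litre, with the same dose dependence. Actin normalisation would not rescue the iNOS result, because injured cells can retain actin while failing to make inducible proteins.

Repeat at roughly 0.1–10 μM, measuring viable cell counts and ATP with and without amyloid. As it stands, you could conclude that both markers fell, quite probably through toxicity, but not that berberine specifically dampens microglial activation.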